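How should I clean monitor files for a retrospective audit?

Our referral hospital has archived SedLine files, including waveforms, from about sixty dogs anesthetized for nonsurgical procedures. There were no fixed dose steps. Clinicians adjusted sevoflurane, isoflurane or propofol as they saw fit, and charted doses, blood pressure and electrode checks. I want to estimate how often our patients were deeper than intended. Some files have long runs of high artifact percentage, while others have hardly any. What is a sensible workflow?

Most people would first set an artifact cutoff and analyze whatever survives. That could hide the very episodes you are auditing, because SedLine sometimes treats a motionless dog's heavily suppressed EEG as artifact. Counting flags as deep episodes fails too, since awake dogs trigger them and profound suppression may produce few.

Start with the charts. Divide each case into periods by drug and dose, and note separately whether movement and suppression were likely. Artifact should be moderate around waking, minimal with continuous anesthetic EEG, and unpredictable with heavy suppression.

Next, align the waveform, suppression ratio, muscle activity and artifact. Use a few cases per drug as a pilot to see where heavy suppression appears and whether it attracts flags. At its peak, artifact can average well above awake levels on sevoflurane but below them on isoflurane or propofol. That contrast has no established explanation, and the sparse evidence may not carry over to hospital patients.

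Calculate summaries per patient and period before combining them, as scatter can be large. Graph artifact against suppression and muscle activity for each patient, without converting between indices.

Then spend most of your effort looking at the flagged runs:

- Keep nearly flat traces with low muscle activity and acceptable impedance as probable suppression, and look up the dose and blood pressure.
- Treat high muscle activity as probable movement.
- Treat poor impedance as a probable electrode problem.

For doubtful runs, see whether the flags cleared when continuous EEG came back without anyone touching the leads. Work out 100 × suppressed time / total time yourself and compare it with the stored ratio. For example, 45 suppressed seconds in a minute is 75%. Do this for some unflagged periods as well.

Finally, state how much recording you removed for each drug and period, and give the frequency of deep episodes before and after exclusions.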